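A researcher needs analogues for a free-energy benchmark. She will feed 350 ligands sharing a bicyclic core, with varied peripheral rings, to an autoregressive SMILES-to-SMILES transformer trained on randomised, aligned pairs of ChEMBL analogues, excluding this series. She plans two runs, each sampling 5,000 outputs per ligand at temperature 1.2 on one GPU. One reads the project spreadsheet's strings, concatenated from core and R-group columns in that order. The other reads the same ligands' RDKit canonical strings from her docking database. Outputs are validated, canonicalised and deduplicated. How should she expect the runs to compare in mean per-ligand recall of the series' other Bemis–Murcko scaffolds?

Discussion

Start with what earns recall. A Bemis–Murcko scaffold retains rings and their linkers, so recovering another scaffold in this series requires keeping the bicyclic core while changing a peripheral ring. The natural expectation is a tie, because the molecules are identical and training on randomised SMILES should make either spelling familiar.

Familiarity, however, does not make the outputs independent of spelling. Aligned training pairs teach the model to follow the input's atom order, typically starting in shared structure and copying until the analogues diverge. The decoder writes from left to right, so it tends to preserve the opening fragment and vary what follows. Randomisation teaches it to do this from any starting atom, but each run here supplies only one string per ligand.

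Now compare those strings. The spreadsheet always places the core first and the substituents afterwards, protecting the part that must stay and exposing the parts that must change. RDKit's canonical traversal usually begins at a terminal atom, often on a substituent, and reaches the core partway through. It will therefore often protect a peripheral ring and spend more of its edits on the core, producing scaffolds outside the series. Rings written late can still vary, so the canonical run should retain some recall.

Next, consider whether sampling erases the difference. A temperature of 1.2 flattens the distribution only modestly, and 5,000 draws will revisit many likely outputs. Easy ring swaps may saturate in both runs, but a particular replacement requiring an unlikely early departure will remain rare. Canonicalising and deduplicating afterwards cannot restore molecules that were never generated. Averaging over 350 ligands does not help either, since the ordering bias is shared across the series, while excluding the series from training makes memorisation an unlikely equaliser.

She should therefore expect higher mean per-ligand scaffold recall from the core-first spreadsheet run. That direction is probable rather than certain, and the size of the gap depends on how often the canonical strings open in a variable ring.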